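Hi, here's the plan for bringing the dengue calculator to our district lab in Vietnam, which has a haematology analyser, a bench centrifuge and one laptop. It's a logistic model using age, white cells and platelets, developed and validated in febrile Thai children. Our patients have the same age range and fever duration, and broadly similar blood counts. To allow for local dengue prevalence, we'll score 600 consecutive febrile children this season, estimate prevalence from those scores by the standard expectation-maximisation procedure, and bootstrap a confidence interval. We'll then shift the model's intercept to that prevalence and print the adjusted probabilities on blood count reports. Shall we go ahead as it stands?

Your matching age range and fever duration remove two obvious reasons for the model to travel badly, and the laptop is ample for the calculation. Six hundred consecutive children should also give reasonable precision if the model discriminates well.

The harder issue is what expectation-maximisation assumes. It recovers prevalence if the model is calibrated in Thailand and only the proportion with dengue changes. Children with dengue must have the same distribution of predictors in both places, and so must children without it. That second group is a mixture of whatever else causes fever locally. Influenza and other viruses can lower white cells, while scrub typhus, typhoid and malaria can lower platelets. If your mixture differs, the procedure can count those children as extra dengue. Your analyser could contribute too, since a systematically lower platelet reading would look like higher prevalence.

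Broadly similar blood counts don't settle this, because less dengue with more dengue-like illness can produce much the same overall distribution. Nor does the bootstrap, which measures sampling variation and could give you a narrow interval around the wrong value. The intercept shift would then carry that error into every child's report, where an inflated probability could delay antibiotics and a deflated one could relax follow-up. Nothing in the plan would reveal the error, because no child's diagnosis is ever established.

You can get those diagnoses without new instruments. Use your centrifuge to separate serum from the consecutive children, or a random subset chosen regardless of score, and send it cold to a reference laboratory for PCR or NS1 testing with IgM serology, as appropriate to the day of illness. Fit the intercept to those results and check calibration across the score range, refitting the slope if necessary.

So please don't go ahead as it stands. There is a real risk of printing systematically wrong probabilities, and they should stay off the reports until checked against confirmed local cases.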